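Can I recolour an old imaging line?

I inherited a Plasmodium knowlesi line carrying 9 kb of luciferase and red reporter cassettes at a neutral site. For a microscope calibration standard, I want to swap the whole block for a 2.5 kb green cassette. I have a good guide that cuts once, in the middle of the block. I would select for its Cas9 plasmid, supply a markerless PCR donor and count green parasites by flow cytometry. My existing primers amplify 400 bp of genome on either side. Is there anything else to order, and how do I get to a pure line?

Order primers for arms of at least 800 bp. That change matters most, and your one guide should be enough.

Your arms will each lie about 4.5 kb from the break. At around that distance, 400 bp arms may leave only one or two survivors in ten edited, with wide variation, whereas 800 bp arms should give about half. People often assume that such a swap needs two guides or hundreds of clones. However, Plasmodium lacks canonical end joining, and cut parasites generally die unless they repair from the donor. That probably explains why even infrequent repair supplies a good share of the survivors.

1. Confirm that each arm lies outside the old block and within 5 kb of the cut. Performance farther out is unknown.
2. Amplify the longer arms and join them to the green cassette one at a time using nested primers. Your donor will be about 4.1 kb. Above roughly 6 kb, build a plasmid, because PCR yield falls with length.
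3. Transfect and select as usual. Give the culture two to three weeks to reach 1% parasitaemia, which is longer than an edit beside the cut needs.
4. Once it has recovered, measure p, the fraction of parasites that are green. Earlier fluorescence includes unintegrated donor. Neither recovery speed nor a junction band tells you p, since PCR can detect very rare integrants.
5. Screen at least ln(0.05)/ln(1 − p) clones, rounding up, for a 95% chance of a positive. That is five when p is 0.5, so 8-12 should give you spares.
6. Test each candidate for both junctions and loss of the old block, because parental parasites often persist in the bulk culture.

The evidence behind these fractions is narrow, so trust your own count in step 4. If the new reporter slows growth, expect fewer positives and consider cloning earlier.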